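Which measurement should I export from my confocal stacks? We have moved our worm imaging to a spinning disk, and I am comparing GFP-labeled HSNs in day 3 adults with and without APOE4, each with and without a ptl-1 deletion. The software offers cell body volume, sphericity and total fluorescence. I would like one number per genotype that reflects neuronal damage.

Use the fraction of proximal axons with abnormal paths. Deleting ptl-1 itself changes soma appearance, and sharper optics cannot remove that confound. In FUdR-sterilized animals, count axons with extra right-angle turns, atypical 45° stretches or anterior hooks relative to controls, then divide by all axons scored. Although these look like guidance errors, they accumulate in adults. The criteria come from one lab's epifluorescence work, so check your genotype ranking against internal hatching in unsterilized siblings. Log the less consistent blebbing, beading and loss separately, confirming missing cells without relying on GFP.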